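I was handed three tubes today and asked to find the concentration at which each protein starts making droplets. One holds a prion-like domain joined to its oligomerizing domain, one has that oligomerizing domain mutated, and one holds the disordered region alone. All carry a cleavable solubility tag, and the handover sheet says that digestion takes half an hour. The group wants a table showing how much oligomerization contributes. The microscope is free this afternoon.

The half hour tells me only when the tag is gone. My two weaker constructs could sit clear for 10–12 hours at concentrations that will eventually condense, probably because they nucleate slowly. If I filled in the table this afternoon, I could greatly exaggerate what oligomerization does. A monomer peak on size exclusion would not help, since the protein can stay monodisperse during the delay. What I really need is tomorrow's microscope slot.

I will concentrate the weak constructs while their tags are still on, and take their series to at least 300 µM if they tolerate it. All three will go into the same buffer.

This evening I will add protease and seal each chamber straight away, because overnight evaporation would raise the concentrations. The chambers will stay at 20°C, and I will check cleavage on a gel using parallel aliquots.

I can take early pictures for kinetics, but the table must come from one shared time, at least 12 hours in and set by the slowest construct. That goes for the oligomerizing protein too, even if it condenses immediately.

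The 12-hour figure rests on a narrow range of constructs and does not guarantee equilibrium, so I will image again at 24 hours. If the lowest concentration with droplets has dropped, I will wait longer and move the endpoint for all three. I must also check that late objects are round droplets, since fibrils and aggregates do not count.

Each entry will run from the highest clear concentration to the lowest with droplets, with time, temperature and buffer stated. I will head the column "apparent threshold" unless I can show that the supernatant concentration is stable and independent of total protein.

If anyone asks tonight about a clear series, I will say that no droplets have appeared yet and its threshold is undetermined. I will offer no lower bound or ratio.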